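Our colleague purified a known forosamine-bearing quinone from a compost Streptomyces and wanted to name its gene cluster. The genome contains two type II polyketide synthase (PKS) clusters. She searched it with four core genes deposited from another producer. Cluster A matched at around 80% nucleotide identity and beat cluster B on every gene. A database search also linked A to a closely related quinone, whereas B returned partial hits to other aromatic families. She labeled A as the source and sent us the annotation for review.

Her searches justify a shortlist, but they cannot decide between A and B. Core genes are conserved across pathways with different products, so moderate identity reflects ancestry more than final structure. The real producer can lose on every gene and lack the database hit to a related compound. The deposited genes may also be fragments whose function was never tested.

The most useful next move is to locate the genes for the sugar. She should run tblastn against the whole genome with the spinosyn forosamine enzymes SpnO, SpnN, SpnQ, SpnR and SpnS. Full-length hits lying together near a glycosyltransferase count for much more than scattered weak ones.

If that set lies in B alongside a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), her hypothesis should be that B makes the whole molecule. She should not keep A as the backbone source unless B lacks a required function or experiments demand cooperation. If both clusters carry the set, the origin remains unresolved.

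She should then compare transcripts or proteins from both clusters in producing and nonproducing cultures. For a silent cluster, she can overexpress SARP family activators in several media, alongside an empty-vector control. Next, she should inactivate the ketosynthase of whichever cluster tracks production, confirm that the quinone disappears, and restore it by complementation. Expressing the entire cluster in another host, with and without an activator, tests sufficiency. An empty extract there may only mean that the cluster is silent.

Throughout, she should track N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. Their formation can depend on genes elsewhere, so it does not help locate the cluster.

Evidence for this approach is limited and results differ between labs, so she should check the assignment by knockout before calling it established.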